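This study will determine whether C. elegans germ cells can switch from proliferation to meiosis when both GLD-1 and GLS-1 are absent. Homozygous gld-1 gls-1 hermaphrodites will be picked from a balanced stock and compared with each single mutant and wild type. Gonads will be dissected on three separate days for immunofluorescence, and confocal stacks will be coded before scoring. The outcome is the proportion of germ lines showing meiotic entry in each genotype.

The primary score will not require HIM-3. This protein is undetectable in gld-1 gls-1 despite entry, so relying on it could make uniform entry look like total failure. Deleting RNA regulators can eliminate a readout without stopping the underlying switch.

Animals will be stained about 24 hours after mid-L4 with phospho-specific anti-SUN-1, anti-REC-8 and DAPI. A positive germ line must have a boundary where nucleoplasmic REC-8 weakens strongly and crescent-shaped nuclei emerge, with nuclear-envelope phospho-SUN-1 beyond it. Scattered labeled nuclei will not qualify, and neither pachytene nor gametes will be required. A negative germ line must retain nucleoplasmic REC-8 throughout and lack both meiotic morphology and meiotic staining. Disagreement will prompt testing with another independent marker.

Wild type will verify the antibodies, GLH-2 will verify penetration, and gld-3 nos-3 will be the negative control. We will avoid gld-2 gld-1, since most of its germ lines show some entry.

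Because the HIM-3 evidence rests on one allele combination, parallel batches will check it in our strains. We will report positive fractions and markers by genotype, claiming entry only.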